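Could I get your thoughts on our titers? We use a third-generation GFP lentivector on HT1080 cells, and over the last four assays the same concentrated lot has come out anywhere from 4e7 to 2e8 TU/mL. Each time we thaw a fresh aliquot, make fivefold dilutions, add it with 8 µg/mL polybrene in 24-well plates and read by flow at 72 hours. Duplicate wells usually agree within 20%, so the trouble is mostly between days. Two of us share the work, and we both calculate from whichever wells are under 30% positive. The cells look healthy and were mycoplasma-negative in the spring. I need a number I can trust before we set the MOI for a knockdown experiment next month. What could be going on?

My best bet is cell number at transduction, since duplicates share that error and it feeds straight into the titer. In order, I'd check:

1. Cell count. Count a spare well when adding virus instead of using the seeding number, and standardize confluence.
2. Well selection. Use 2 to 20% positive with a Poisson correction and shared gates, because low wells are noisy and high ones undercount.
3. Handling. Match thaw time, mixing, well volume and exposure time, and change tips between dilutions. Also match the diluent's serum content, pH and standing time, since VSV-G vector can cluster when serum is scarce or medium turns alkaline in air, which may shift the titer.

First reanalyze the four runs identically and sort by operator. Then both titer one thawed aliquot on the same plate. Disagreement points to technique, while agreement implicates cells, medium or aliquots.

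Use the geometric mean of three standardized runs, and pilot a few doses on your knockdown cells, since HT1080 titers won't transfer directly.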